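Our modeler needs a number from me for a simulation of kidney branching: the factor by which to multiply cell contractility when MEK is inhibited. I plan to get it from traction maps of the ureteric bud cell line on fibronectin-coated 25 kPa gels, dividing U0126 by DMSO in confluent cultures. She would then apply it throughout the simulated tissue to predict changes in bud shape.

Her predictions will inherit whatever is in my denominator. In this system the ratio is above one at 100% confluence and below one at about 80%. Treated traction is effectively the same in both, but controls pull nearly three times as hard in the unclosed sheet. A confluent ratio would tell her model that inhibition strengthens cells everywhere, while an 80% ratio would tell it the opposite.

So I owe her four values. I'll seed one passage at two densities on one gel batch, then measure DMSO and U0126 at both coverages on the same day with equal exposure. I'll keep the field classes separate, take root mean square traction over covered area, record cell density and repeat independently. Plotting in pascals will show which group varies.

I shouldn't hand over "closure lowers traction" as a proven rule, because variation between culture runs could also move the control baseline. Running everything together will help test that.

I'll send the absolute values and two ratios labeled by coverage, and ask her to replace the universal multiplier with inputs specific to the state she is modeling.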